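# Leave Cys, Tyr and His peptides out of TMAB quantification

When peptidase digests of a tryptic library are labeled with isotopic TMAB-NHS tags and pooled, peptides containing Cys, Tyr or His vary between channels without following enzyme dose. Reading every loss as cleavage can therefore give false substrates. This is bench experience, with no established size. Your best bet is to exclude these peptides, which is workable but not shown to outperform unfiltered analysis.

Iodinated Tyr and His and cyanylated Cys appear in these samples. The likely reason for the scatter is that reagent impurities cause these modifications, depleting the unmodified peptides unequally. Exclusion does not depend on this explanation being right.

1. Reassign tags between replicates. Real cleavage follows the enzyme, whereas a reagent effect follows the tag.

2. Search with TMAB on N-termini and Lys, allowing nontryptic C-termini. Include variable Met oxidation, monoiodination (+125.897 Da) and diiodination (+251.793 Da) of Tyr and His, and cyanylation of Cys (+24.995 Da).

3. Exclude every peptide containing Cys, Tyr or His, including its unmodified form, and count how many you lose.

4. For the rest, calculate cleavage as 1 − (enzyme intensity / control intensity). Working cutoffs at the highest dose are at least 60% for good substrates and at least 20% but under 60% for weak ones. Analyze rising products separately.

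The usual intensity comparison still works for peptides lacking these residues, although some scatter remains. Expect substrates to drop most at the highest enzyme dose, and many to drop only there.

The problem occurs with a tryptic library treated with carboxypeptidase D and labeled at pH 9.5. Keep the filter for cell extracts and other TMAB batches as a precaution, although they may not all be affected. Other tag chemistries need their own assessment.

If your question depends on these residues, label identical enzyme-free aliquots with each tag, pool them, and search both the pool and an unlabeled aliquot for the modifications. Keep these peptides only if their channels are equal and side products are negligible, and suspect the reagents if modifications appear only after labeling.

If that check fails, try label-free quantification first. When only Cys matters, start with alkylation before labeling, which does not protect Tyr or His.

By default, quantify only peptides without Cys, Tyr or His, and report the enzyme's preferences for these residues as untested rather than disfavored.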